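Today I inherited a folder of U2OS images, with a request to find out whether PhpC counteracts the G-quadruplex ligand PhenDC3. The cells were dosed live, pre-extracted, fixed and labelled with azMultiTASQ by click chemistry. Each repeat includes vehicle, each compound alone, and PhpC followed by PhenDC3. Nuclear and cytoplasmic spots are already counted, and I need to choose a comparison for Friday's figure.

Plotting the combination against PhenDC3 alone could hide the answer. In this preparation, PhpC may itself lift counts, roughly 1.5-fold in nuclei and over fourfold in cytoplasm. That expectation rests on little evidence, so I'll inspect PhpC/vehicle first. Then, per compartment and repeat, I'll calculate R = (combination/PhpC)/(PhenDC3/vehicle) and test whether log R is negative across repeats, provided PhenDC3 clearly raises counts. Since a high baseline alone lowers fold changes, I'll also require that PhenDC3 adds fewer spots on top of PhpC than on top of vehicle, with spots still individually resolvable.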